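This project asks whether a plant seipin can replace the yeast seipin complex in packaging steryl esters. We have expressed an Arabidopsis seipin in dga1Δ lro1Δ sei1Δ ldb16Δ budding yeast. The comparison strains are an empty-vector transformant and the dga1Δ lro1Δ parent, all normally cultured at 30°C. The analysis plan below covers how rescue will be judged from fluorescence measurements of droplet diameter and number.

Rescue will be judged after 24 hours of growth at 37°C, with 30°C cultures alongside. At 30°C, yeast without triacylglycerol have such scant, small droplets that even the empty-vector strain could appear rescued. Warming supplies more steryl ester and more droplets, making seipin loss conspicuous.

We will compare complete size distributions, provided that all strains remain viable, the parent gains droplets, and the vector control develops tiny and supersized ones. The plant protein's heat tolerance is uncertain, so failed rescue will be rechecked at 30°C using inducible ARE1 in an acyltransferase-free storage lipid background.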